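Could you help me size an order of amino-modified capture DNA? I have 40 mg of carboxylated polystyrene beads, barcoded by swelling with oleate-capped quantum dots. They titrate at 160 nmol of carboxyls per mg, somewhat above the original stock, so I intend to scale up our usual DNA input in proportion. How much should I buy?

Measure the barcoded beads' capacity before ordering. These dots gather at the surface and can leave only about a third of the couplable carboxyls, even as titration rises. That fraction is uncertain, so test loaded and original beads together. Couple saturating N-APPA using EDC/sulfo-NHS, wash, release its 2-thiopyridone with TCEP, and read the bead-free supernatant at 343 nm. Capacity in nmol/mg is 10⁶ × blank-corrected absorbance × volume in mL/(8,000 × path in cm × bead mass in mg). Taking that as your ceiling, optimize DNA input on small aliquots, then scale to 40 mg.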